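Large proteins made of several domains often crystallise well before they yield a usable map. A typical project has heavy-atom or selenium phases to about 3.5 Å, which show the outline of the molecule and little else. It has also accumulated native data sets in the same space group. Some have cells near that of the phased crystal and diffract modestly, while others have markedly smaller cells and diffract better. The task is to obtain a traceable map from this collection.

Use cross-crystal averaging, and take as the first partner the crystal whose cell is closest without being truly isomorphous. A difference of 1–2% can supply enough phase information. The sharpest crystal is tempting, but shrinkage of about 6% along each edge removes about 17% of the volume and can shift domains. Averaging through one rigid operator then blends density that does not match.

Judge the close partner by I/σ and Rpim ≈ Rmerge/√(multiplicity − 1), since Rmerge rises with multiplicity. Apply density modification to the experimental map, place tentative helices and mask them. Index both sets consistently, supply the partner's amplitudes and sigmas, and refine a near-identity operator during averaging.

Next, cut out each domain's improved density as a separate molecular-replacement model for the high-resolution data. Calculate phases from the combined placements, build if every domain is interpretable, and confirm with Rfree.

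The evidence for this order is thin, so treat the percentages as guides and check for improved connectivity. Rigid molecules, or reliable masks and operators for each domain, allow more distant partners.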